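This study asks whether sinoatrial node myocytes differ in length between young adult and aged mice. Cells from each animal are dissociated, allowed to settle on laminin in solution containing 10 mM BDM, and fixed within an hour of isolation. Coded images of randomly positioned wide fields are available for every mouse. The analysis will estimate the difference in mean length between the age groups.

Length will be compared directly using the existing images. An analyst unaware of age will trace the midline of every elongated myocyte lying fully within a field. The report will state that rounded cells were excluded from length measurements and will give spindle percentage, calculated as 100 × elongated cells / all cells, alongside them. Lengths will be averaged within each mouse, and the groups will be compared with Welch's t test and a 95% confidence interval.

BDM becomes a concern when it is relied on to maintain shape during roughly 40 hours of culture. Over that period, cells tend to shorten and round up despite a few good survivors, and 20 µM (S)-nitro-blebbistatin is preferable. That outcome varies between laboratories and should be checked locally by anyone extending this work to culture.

These cells were fixed within an hour, so there was no extended culture in which that deterioration could develop. No change of supplement or additional drug comparison is needed, and the analysis will proceed as specified.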